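A cardiac researcher would naturally take a fibroblast with a dark activation reporter to be inactive. Soon after a mouse heart attack, though, most activated fibroblasts are still dark, probably because the reporter lags. Comparing bright and dark cells then understates their differences.

A developmental biologist might likewise trust a nursing mouse's medicated food to trigger a genetic label in her pups. Too few cells get labelled, probably because milk delivers little drug, and their lineage seems less important than it is.

Both rely on coverage that nobody has scored cell by cell.

**Exercise**

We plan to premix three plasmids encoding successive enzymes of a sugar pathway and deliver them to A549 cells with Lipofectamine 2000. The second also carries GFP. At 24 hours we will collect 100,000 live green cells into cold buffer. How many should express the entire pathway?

**Solution**

Answering "all" trusts the delivery as the biologist trusted the food, and the colour as the cardiac researcher did. Here the error contaminates the bright fraction, with cells lacking an enzyme, so pathway output would be underestimated.

Only about half of expressing cells show all three plasmids, even with thousands of copies delivered. The cause is unknown, and additional DNA is no cure. Since GFP excludes some incomplete cells, a derived estimate is 65,000–80,000. To collect complete cells, give every plasmid its own reporter, set thresholds with controls each missing one plasmid, and sort triple positives.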